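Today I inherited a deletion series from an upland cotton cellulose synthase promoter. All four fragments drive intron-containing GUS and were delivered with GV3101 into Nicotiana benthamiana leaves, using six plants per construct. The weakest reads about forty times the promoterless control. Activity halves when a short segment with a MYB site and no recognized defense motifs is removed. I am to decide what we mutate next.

I will keep GV3101 and go straight to mutating the MYB site. The word cotton made me pause, because in cotton cotyledons this strain can give only about a tenth of the signal available from LBA4404, leaving weak fragments looking inactive. There I would switch to LBA4404 for sensitivity, or use EHA105 with 0.01% Tween 20 if wound responses threatened the interpretation.

However, that loss depends on the tissue receiving the bacteria. Only my DNA comes from cotton. The host is N. benthamiana, where GV3101 works well, and even my weakest fragment is far above background. There is no hidden activity for a strain change to rescue.

I will compare the intact fragment, the site mutant and the existing deletion at equal bacterial density, in matched leaves harvested together. For each plant, I will calculate 4-MU per minute per milligram of protein and subtract the promoterless control. If the mutation reproduces the drop, that supports a role for the site in this host.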